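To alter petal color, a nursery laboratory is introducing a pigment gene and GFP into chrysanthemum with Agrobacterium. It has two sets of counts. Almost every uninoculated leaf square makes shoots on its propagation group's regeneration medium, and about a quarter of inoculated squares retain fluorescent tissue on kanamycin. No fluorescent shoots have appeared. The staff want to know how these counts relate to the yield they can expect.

A transgenic shoot requires two events. An explant must retain transformed cells, with probability t, and those cells must form a shoot under selection, with probability r. The yield is therefore p = t × r.

Fluorescence estimates t. The uninoculated count cannot supply r, because it describes cells that faced neither infection nor selection. With t near a quarter, stronger infection could raise it fourfold at most, which helps little if r is almost zero.

Thus r must be improved directly, on inoculated explants under selection. Since related auxins can act differently, compare indole-3-acetic acid with indole-3-butyric acid and any other auxin now used. Since the useful range may be narrow, test 0.1–0.5 mg/L in increments of 0.1, against benzyladenine at 1.5, 2.0, 2.5 and 3.0 mg/L. Since the sensitive stage is unknown, hold each combination from preculture through shoot formation.

The chance of no success among n explants is about exp(−np), so 3/p explants give 95% detection, or 150 at 2%. Support comes from limited grapevine work, so identify chrysanthemum's best medium by counting independent fluorescent shoots per inoculated explant.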